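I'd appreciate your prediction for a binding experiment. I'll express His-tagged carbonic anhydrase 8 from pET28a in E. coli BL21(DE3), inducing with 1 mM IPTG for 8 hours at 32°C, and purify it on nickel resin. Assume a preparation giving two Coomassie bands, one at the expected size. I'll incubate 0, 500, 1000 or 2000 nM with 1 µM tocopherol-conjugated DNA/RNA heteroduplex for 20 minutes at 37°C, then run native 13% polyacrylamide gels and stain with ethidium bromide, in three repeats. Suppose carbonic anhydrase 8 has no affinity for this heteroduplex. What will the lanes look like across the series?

On a native gel, ethidium bromide shows where the nucleic acid runs. A short heteroduplex moves well into 13% polyacrylamide, and it is retarded only if something binds it tightly enough to stay attached during electrophoresis. Protein that is merely present in the same tube is essentially invisible with this stain and leaves the duplex's mobility alone.

The second Coomassie band deserves a thought, since a bacterial protein that bound the duplex could give a shift that you would credit to carbonic anhydrase 8. But consider what that requires. The duplex is at 1 µM and the protein reaches only 2 µM. If the extra species were roughly a tenth to a quarter of the preparation and of similar size, it would supply about 0.2–0.5 µM in the top lane. It would then have to be active, bind this short duplex or its tocopherol with micromolar affinity or better, and hold on through the run. Trace binding that would stand out with a picomolar radiolabelled probe would barely affect this much duplex.

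Nothing here suggests that the extra band has those properties. Second bands after nickel purification are commonly fragments of the tagged protein or host proteins with an affinity for the resin, such as SlyD, and most would not bind a short heteroduplex stably. Its identity would become important if you saw a shift and wanted to assign it, but its presence is no reason to predict one.

I expect all four lanes to look alike. Each should show the free heteroduplex band at the same position and about the same intensity at 0, 500, 1000 and 2000 nM, with no slower band growing in and no progressive loss of free duplex. The three repeats should agree apart from ordinary loading and staining variation.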